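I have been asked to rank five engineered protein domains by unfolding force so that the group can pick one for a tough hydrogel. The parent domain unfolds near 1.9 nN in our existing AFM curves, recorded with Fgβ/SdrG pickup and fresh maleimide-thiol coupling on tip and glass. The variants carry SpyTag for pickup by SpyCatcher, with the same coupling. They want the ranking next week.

My ranking needs tethers that outlast the domains, and these may break sooner than the old ones. Reversible pickup reloads the same anchors, probably strengthening them through force-driven succinimide hydrolysis. A covalent tether gets one pull, with its weaker, closed rings intact.

I'll ask to keep Fgβ/SdrG. Failing that, I'll try hydrolyzing both anchors in mildly alkaline buffer and check that the proteins tolerate it. The evidence is thin, so I'll first pull a SpyTagged parent with and without treatment. Variants that never unfold stay unranked, reported as stable only up to the forces reached.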